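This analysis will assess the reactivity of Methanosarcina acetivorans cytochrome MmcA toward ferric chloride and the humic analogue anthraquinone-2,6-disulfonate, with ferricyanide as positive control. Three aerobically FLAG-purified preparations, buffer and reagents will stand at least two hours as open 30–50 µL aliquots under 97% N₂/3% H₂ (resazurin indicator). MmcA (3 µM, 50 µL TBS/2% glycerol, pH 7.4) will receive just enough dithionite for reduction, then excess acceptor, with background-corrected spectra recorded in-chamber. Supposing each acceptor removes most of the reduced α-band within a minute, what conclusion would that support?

With seven haems per MmcA, your sample holds about 1 nmol of electrons, so roughly 0.25 nmol of oxygen could reoxidise it. That makes oxygen introduced during addition worth considering. However, two hours should remove most of it from such small, open aliquots. A 5 µL addition retaining even 10 µM oxygen would deliver only 0.05 nmol, too little to remove most of the band, and mixing under chamber gas adds almost none. A matched buffer addition would readily document this.

Ferric chloride also hydrolyses at pH 7.4, so acidification or precipitation could disturb the spectrum. A modest excess over about 21 µM haem should be well within the buffering capacity of TBS. Return of the oxidised Soret band at its original intensity would distinguish oxidation from protein loss.

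Your result would support the conclusion that reduced MmcA transfers electrons to both ferric iron and anthraquinone-2,6-disulfonate in vitro, with the iron probably present as hydrolysed or colloidal species. That is consistent with a role in extracellular electron transfer, although it would not establish relative rates, catalytic turnover or respiration of these acceptors in cells.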